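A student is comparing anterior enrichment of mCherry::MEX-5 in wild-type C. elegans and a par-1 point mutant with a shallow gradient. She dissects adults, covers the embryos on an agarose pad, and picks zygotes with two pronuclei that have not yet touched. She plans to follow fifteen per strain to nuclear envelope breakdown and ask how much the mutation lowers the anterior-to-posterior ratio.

She should let zygotes polarize inside the mother, accepting only those at maternal pronuclear migration or later when the coverslip lands.

**Why are two visible pronuclei insufficient?** They appear before polarity is fully established, when compression can make weak mutants variable. Waiting on the slide cannot undo that exposure.

**Won't identically mounted controls compensate?** No, because wild type generally tolerates compression.

**Is her allele necessarily sensitive?** No, the evidence comes from one par-1 mutant. She can compare the mean and spread of early-mounted and late-mounted embryos, all measured at envelope breakdown.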